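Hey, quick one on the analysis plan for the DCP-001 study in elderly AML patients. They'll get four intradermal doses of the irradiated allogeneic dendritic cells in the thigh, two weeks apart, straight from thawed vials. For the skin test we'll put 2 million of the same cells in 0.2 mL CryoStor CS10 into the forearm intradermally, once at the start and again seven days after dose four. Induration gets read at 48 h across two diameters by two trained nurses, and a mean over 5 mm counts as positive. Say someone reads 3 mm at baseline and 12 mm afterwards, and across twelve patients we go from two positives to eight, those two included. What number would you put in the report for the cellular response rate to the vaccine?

The first thing I'd weigh is whether the vehicle could produce those readings. CS10 contains 10% DMSO, which can cause stinging and a wheal when injected intradermally. But that usually fades within hours, and you're reading induration at 48 h. The baseline test also uses the same medium, volume and route, so simple irritation should contribute about equally both times. It can't readily explain a rise from 3 to 12 mm.

Sensitization to the medium is a fairer concern, since patients meet it again with each dose and the baseline wouldn't control for that. However, it would have to create new delayed reactions in a sizeable share of your six converters. DMSO is a poor sensitizer and CS10 is protein-free, whereas allogeneic dendritic cells are strongly immunogenic. The cells are much the likelier cause. A vehicle-only site would document that, but I wouldn't discount the result without one.

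The other issue is what the response recognizes. These cells carry foreign HLA, and possibly residual culture proteins, alongside leukaemia antigens. Previous transfusions or pregnancies could explain the two baseline positives, and alloreactivity could explain much of the increase. That still counts as a response to the vaccine, though claiming leukaemia-specific immunity would need antigen-specific T-cell assays.

I'd report 50% (6 of 12) as the vaccine-induced cellular response rate, defined as conversion from a negative to a positive delayed-type hypersensitivity test, with an exact 95% confidence interval of roughly 21 to 79%. Alongside it, state that this is 6 of the 10 initially negative patients (60%), and that overall positivity rose from 2 of 12 to 8 of 12. Your 3 to 12 mm patient counts as a responder. List the two baseline positives separately with their diameters, counting them as boosted only if they meet a prespecified increase.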